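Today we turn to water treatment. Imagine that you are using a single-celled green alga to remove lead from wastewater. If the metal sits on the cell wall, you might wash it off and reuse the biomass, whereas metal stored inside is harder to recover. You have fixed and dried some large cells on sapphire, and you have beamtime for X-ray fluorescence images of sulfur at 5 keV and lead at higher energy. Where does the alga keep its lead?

These images are built point by point, as atoms absorb X-rays and emit their characteristic lines. Absorption also deposits energy. In a thin specimen, dose scales as fluence times photon energy times the mass energy-absorption coefficient, so equal fluence gives about ten times more dose at 5 keV than at 15 keV.

That may explain why fixed, dried cells can shrink in a 5 keV scan. Take your outline first, and the wall may retreat, carrying its lead along. Your overlay then suggests internal storage. A fiducial will not save you, because it follows the sapphire while the alga deforms.

So remember this above all: **measure the lead first and the outline last.**

Begin by photographing every alga, and use expendable cells for focusing and dwell tests. Select the lowest energy that gives a good label peak, which for lead can be 14 keV. Map the whole batch there, keeping full spectra. If native elements already outline the cells, you can skip the second scan. Otherwise, drop to 5 keV and use the shortest dwell that reveals the edge, since the cell may contract as you scan.

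Afterwards, take new photographs, compare dimensions, and look for distortion along the slow scan axis. Laboratories have had mixed results, and neither the size nor the cause of the effect is established, so this is how you learn whether your algae are affected. Order may matter less under cryogenic conditions or at far lower dose, which you can test by scanning a spare twice.

Next, fit the spectra, register on the fiducial, and compare your outline with zinc from the first scan. A mismatch beyond roughly one beam width means lowering the dose or taking the edge from that scan or the starting photograph.

Finally, lead Mα at 2.35 keV overlaps sulfur Kα at 2.31 keV. Subtract a lead Lα map, scaled using a sulfur-free standard, only where the images align. Failing that, outline with phosphorus.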